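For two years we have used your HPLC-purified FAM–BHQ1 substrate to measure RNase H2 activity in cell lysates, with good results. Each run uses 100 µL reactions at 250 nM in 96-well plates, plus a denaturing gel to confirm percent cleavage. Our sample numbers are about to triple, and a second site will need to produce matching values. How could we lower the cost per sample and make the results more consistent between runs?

Keep the validated substrate, move to 20 to 25 µL reactions in black low-binding 384-well plates, and share calibrators between sites. Staying at 250 nM cuts substrate use at least fourfold, which covers your tripled workload. If pipetting or readers are limiting, use 50 µL in half-area 96-well plates.

- Order one large HPLC-purified lot and split it into single-use aliquots for both sites, reducing unit price and lot variation.
- Put a standard curve of intact and fully cleaved substrate mixtures on every plate. Report initial rates as pmol per minute per mg protein, since raw fluorescence will not transfer between readers.
- Include high and low activity reference lysates, aliquoted at −80 °C, plus a no-lysate blank. Start with acceptance limits of about 15% from assigned values.
- Reserve gels for new lots, odd curves and spot checks. Quantify against intact and product standards on each site's own gels. BHQ1 can lose most of its quenching during denaturing PAGE, so applying the plate's quenching factor can understate cleavage, while ignoring the remaining quenching inflates it.
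- Match lysis, protein assay, lysate concentration and temperature across sites. Seal and spin plates, since evaporation and bubbles matter more at small volumes.

Before switching, run about 20 lysates spanning your range in both formats and at both sites. Include some split cell pellets, which will reveal extraction differences that shared lysates hide.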